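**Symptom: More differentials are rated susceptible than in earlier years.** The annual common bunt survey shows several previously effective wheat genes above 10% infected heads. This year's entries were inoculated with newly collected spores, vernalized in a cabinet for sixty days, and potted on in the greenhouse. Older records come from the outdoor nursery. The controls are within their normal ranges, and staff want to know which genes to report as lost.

**Possible cause.** The spores and the growing conditions both changed, so new virulence has not been shown. Sustained cabinet cold followed by greenhouse culture can multiply the number of failing lines even with identical inoculum. Controls sit near the ends of the scale and may barely move.

**Remedy.**

1. Mark the new failures as unconfirmed.
2. Apply this year's spores to all differentials and controls at about 0.75 g per 100 g of seed.
3. Return to the nursery for two seasons, sowing in autumn soil at 5–10 °C. Allow two or more randomized blocks and around 140 plants per plot.
4. Score the percentage of heads containing any bunt, distrusting passes if the susceptible control is under 50%.
5. Report a gene as lost only when it repeatedly exceeds 10% outdoors. Settle close calls there too.
6. Retain genes that pass outside, flag their possible sensitivity to environment, and pair them with other effective genes.

**Prevention.** The evidence is limited, and cold is only the suspected cause. Before relying on indoor rejections, run one spore batch in both settings and compare every line's verdict.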